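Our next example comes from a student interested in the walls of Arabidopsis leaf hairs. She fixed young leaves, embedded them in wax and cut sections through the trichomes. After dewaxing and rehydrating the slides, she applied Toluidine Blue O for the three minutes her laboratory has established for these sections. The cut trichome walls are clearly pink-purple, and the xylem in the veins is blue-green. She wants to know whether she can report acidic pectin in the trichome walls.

The usual approach is to stain for a few minutes and read the colour, and its weakness is that it assumes the dye has had time to get in. That assumption fails for whole, unfixed trichomes released by gentle stirring. Most look pale after five minutes, probably because they are still intact, and they need about an hour before you can judge their pectin.

Now look at what our student put on her slide. These are sections. The knife has exposed the walls directly to the dye, and her timing was established for this material. The delay seen in whole, stirred cells does not apply, so she should keep her three minutes.

She rinses the slides, mounts them in water and reads them by brightfield as usual. Pink-purple trichome walls indicate acidic pectin, and she can report that. The blue-green xylem is what we expect of lignified walls. The lack of that colour in her trichomes does not exclude a little lignin, however. If that question matters, she should add a permanganate-based lignin stain.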